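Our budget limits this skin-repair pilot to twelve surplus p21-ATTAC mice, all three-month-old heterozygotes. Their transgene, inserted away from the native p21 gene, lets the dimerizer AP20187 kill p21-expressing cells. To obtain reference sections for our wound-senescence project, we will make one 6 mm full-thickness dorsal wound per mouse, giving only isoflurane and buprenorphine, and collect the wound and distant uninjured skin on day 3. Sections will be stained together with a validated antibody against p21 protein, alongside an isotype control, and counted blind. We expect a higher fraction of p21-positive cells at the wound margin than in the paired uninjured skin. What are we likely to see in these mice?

The first thing to wonder about is whether these mice will lose the very cells you want to count. Killing requires AP20187 to dimerize the engineered caspase, though, and you are giving only isoflurane and buprenorphine. Neither is a dimerizer, so wounding may induce the transgene without triggering ablation.

Could the construct change what the antibody sees? It sits away from the native gene, so being heterozygous means carrying the transgene on one chromosome, with both native p21 alleles intact. The antibody detects p21 protein, which those cells should make normally.

Then there is timing. At three months, uninjured skin should have fairly little p21, although some differentiating epidermal and follicular cells may stain. By day 3, a full-thickness wound has inflammation, cellular stress and migrating keratinocytes that have paused division, all of which favour p21 induction. Those cells need not be permanently senescent, but your prediction concerns p21 positivity, so that distinction doesn't undermine it.

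Wounds can also stain nonspecifically, but a validated antibody, an isotype control and a shared staining run address that, and blind counting covers your expectations. Incoming leukocytes add to the denominator and could moderate the difference, though I'd expect local induction to stand out against the low baseline. Both samples come from the same mouse, so they share its drug exposure, and twelve pairs is reasonable for a clear local response.

You are therefore likely to see a higher fraction of p21-positive nuclei at the wound margin than in distant skin, much as in ordinary mice, with the size of the increase varying between animals. I'd use the twelve as planned.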